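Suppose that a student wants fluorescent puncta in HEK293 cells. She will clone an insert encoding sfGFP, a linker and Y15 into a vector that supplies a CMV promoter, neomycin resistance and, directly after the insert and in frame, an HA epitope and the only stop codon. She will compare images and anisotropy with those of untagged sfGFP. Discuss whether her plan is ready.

Model answer: The assembly peptide follows its cargo, which invites scrutiny because short tags can be sensitive to location. For unknown reasons, Y15 assembles weakly when it forms the extreme C-terminus of an sfGFP fusion, so that a useful tag can be mistaken for an ineffective one.

That problem requires Y15 to end the translated protein. Here it ends only the insert, and the ribosome continues into the vector's HA sequence. The product is sfGFP, linker, Y15, HA, which assembles about as well as an N-terminal fusion. Her cargo also suits imaging, since its weak dimerization probably helps form puncta where a strict monomer could remain diffuse.

She should proceed unchanged, expecting puncta and about half the anisotropy of her control.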